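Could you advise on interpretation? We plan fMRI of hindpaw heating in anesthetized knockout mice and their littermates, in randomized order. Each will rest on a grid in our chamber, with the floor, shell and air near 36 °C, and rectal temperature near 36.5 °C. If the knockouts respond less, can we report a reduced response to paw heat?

Warming an anesthetized mouse to a rectal target can conceal a second stimulus. When one small contact replaces the heat lost from the rest of the body, it runs far above core temperature. On an open cradle it can reach a noxious 44–47 °C, and genotypes might differ in how they react to that.

This requires a sizeable heat deficit, however, and your mice will be surrounded by air at almost their own temperature. The floor has little to replace, and under those conditions both belly and back stay close to core. Keep your warming as planned, compare the groups as usual, and report a reliable difference as a reduced fMRI response to paw heat under anesthesia.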